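Within days of stopping antibiotics, a mouse has its usual quantity of gut bacteria again, even with no faecal transplant. Yet a tube-fed donor community takes about a week to establish. Had I counted total bacteria, I would have declared success too soon.

My other reading concerns permeabilized mouse leukemia virus particles. GTP stabilizes their cores but, unlike ATP, doesn't restore DNA synthesis, and nobody knows why. The biology is unrelated, but both measurements confirm one requirement and leave the remaining ones untested.

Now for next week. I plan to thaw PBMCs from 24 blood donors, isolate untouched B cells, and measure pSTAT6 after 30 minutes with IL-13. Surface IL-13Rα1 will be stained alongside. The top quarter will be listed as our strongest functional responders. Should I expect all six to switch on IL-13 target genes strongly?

Phosphorylation is my bacterial count, or my intact core: necessary, but possible without the outcome. So some of the six may respond poorly. The particular reason is a tail-shortened IL-13Rα1, expressed unevenly among people, that allows pSTAT6 while hindering the full-length receptor's later effects. My surface stain sees both forms. With so little donor evidence, I can't predict how many I would overrate.

I'll therefore set up paired cultures, with and without 20 ng/mL IL-13, and rank on the difference in CD23-positive live B cells at 24 hours. Fresh cells won't do as the baseline, because their CD23 drops in culture. The pSTAT6 values go in a second column.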